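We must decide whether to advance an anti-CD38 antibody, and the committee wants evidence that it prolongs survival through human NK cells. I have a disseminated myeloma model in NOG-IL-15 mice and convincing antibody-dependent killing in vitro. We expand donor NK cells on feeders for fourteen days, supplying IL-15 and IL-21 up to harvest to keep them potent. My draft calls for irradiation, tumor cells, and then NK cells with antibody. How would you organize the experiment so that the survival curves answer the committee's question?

The most important change is to let the NK cells rest without cytokines before transfer. Cells stimulated up to harvest remain activated after washing and can cause weight loss within 24–48 hours in irradiated IL-15 hosts. It often passes, but with some donors mice could reach humane endpoints before the myeloma matters, corrupting your survival curves. Rested cells appear to engraft as well and still kill antibody-coated targets.

1. Use a first expansion, since thawed, re-expanded cells perform less well. Grow more than you need, because some will be lost.
2. Around day 14, wash the cells and reseed at about one million per mL in RPMI with 10% serum. Leave them for two to four days, beginning with two, and add no cytokines when feeding.
3. Give the mice 0.9 Gy four days before transfer. This strain tolerates 1.5 Gy poorly.
4. Stain the cells on both sides of the rest. Look for reduced CD69 with maintained viability, CD16, NKp46 and NKG2D.
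5. Wash and administer a single intravenous dose of ten million cells. Take baseline and daily weights, and follow your approved humane endpoints.
6. Run these steps as a small pilot for every donor. Proceed if weight is stable, early plasma human IFN-γ is low or absent, and human CD45⁺CD56⁺ cells remain at about three weeks. If activation or weight loss continues, extend the rest to four days or change donors.
7. Randomize tumor-bearing mice to no treatment, NK cells, antibody, or both. The NK-only arm shows whether the cells control the tumor enough to hide an antibody effect.
8. Use Fcγ receptor knockout hosts that also express human IL-15 for the claim about mechanism, because mouse myeloid cells can engage your antibody too.

Do not skip the pilot. Experience with resting is narrow, the best duration is unknown, and IFN-γ has not been shown to cause the weight loss.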